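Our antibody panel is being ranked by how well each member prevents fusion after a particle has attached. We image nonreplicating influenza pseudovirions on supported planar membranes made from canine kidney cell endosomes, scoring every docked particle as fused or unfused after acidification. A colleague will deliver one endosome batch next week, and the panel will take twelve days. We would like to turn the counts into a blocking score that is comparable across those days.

Start with one docked particle. To fuse, it must be active, sit on competent membrane, and escape the antibody. Call the successive probabilities a, c and 1 − B. The measured efficiency, fused divided by docked, estimates E = ac(1 − B). An antibody-free control from the same day and batch estimates E₀ = ac. Hence B = 1 − E/E₀.

This works only while c stays well above zero, which makes storage the deciding step. Routine freezing at −80 °C can leave endosomes unable to assemble a proper fusion-supporting bilayer. Attachment survives, so the movies resemble perfect antibody blockade while the ratio becomes meaningless.

Tell your colleague now to hold the batch at 4 °C and never freeze it. Prepare membranes from it as required, for no more than two weeks. Budget for c to shrink by about a quarter, but always measure E₀ instead of applying that allowance as a correction.

These expectations come from Lassa pseudovirions and are not established for your particles or cells. Verify smooth membranes and control fusion on delivery and at each session.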